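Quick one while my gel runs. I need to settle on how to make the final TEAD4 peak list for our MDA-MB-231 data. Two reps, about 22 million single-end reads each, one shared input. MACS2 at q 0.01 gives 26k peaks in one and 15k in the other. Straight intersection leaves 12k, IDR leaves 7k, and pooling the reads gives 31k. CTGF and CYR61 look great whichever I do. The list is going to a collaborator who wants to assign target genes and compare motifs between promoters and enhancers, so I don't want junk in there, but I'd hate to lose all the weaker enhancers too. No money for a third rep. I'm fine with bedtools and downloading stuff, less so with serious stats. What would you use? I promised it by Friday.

I'd use the pooled peaks that have support in both replicates and lie in open chromatin, and flag those passing IDR as a high-confidence tier. Straight intersection lets your weaker replicate set the limit, while pooling alone admits peaks seen in just one.

Call each replicate again with MACS2 at -p 0.01. Keep those of your 31k pooled peaks that overlap both relaxed lists, using two successive rounds of bedtools intersect -u -f 0.5, then remove the ENCODE blacklist for your genome build. If you ran IDR on the q 0.01 calls, rerun it on the relaxed ones at 0.05, because it needs some noise to fit properly and 7k may be too low.

Next, keep peaks whose 250 bp around the summit overlaps public DNase-seq or ATAC-seq peaks from untreated MDA-MB-231. Even significant peaks in closed chromatin often fail validation, and most are distal, so they would inflate your enhancer list. Save the dropped peaks, and reconsider the filter if they're as rich in TEAD motifs as those you keep.

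To check the weaker tier, run HOMER on 200 bp around the summits. The TEAD motif should remain clearly enriched, though less frequent than in the top tier. If it fades to background among the weakest peaks, trim those. Public MDA-MB-231 H3K27ac peaks provide useful independent support for enhancers, so add that overlap as a column. If time runs out, your 12k intersection, filtered for accessibility, is defensible.

Send one table with coordinates, summit, signal, tier and distance to the nearest TSS, and state the genome build. Ask your collaborator to use separate GC-matched backgrounds for promoters and enhancers, or the comparison will largely reflect GC content, and to confirm the main findings in the IDR tier.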